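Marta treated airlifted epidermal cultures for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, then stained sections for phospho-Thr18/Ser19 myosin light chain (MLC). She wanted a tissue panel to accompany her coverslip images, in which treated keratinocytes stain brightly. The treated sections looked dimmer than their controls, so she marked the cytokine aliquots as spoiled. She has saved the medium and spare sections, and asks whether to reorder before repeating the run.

Start by looking at where the signal sits in the untreated sections, and predict the response from that. Diphosphorylated MLC normally outlines spinous and granular cells. These cytokines weaken junctions and impair differentiation, so dimmer, broken outlines are expected by 24 hours. Coverslip cells pull on matrix adhesions, which inflammation enlarges. This may explain their opposite response, which persists even on soft gels.

Marta should therefore test her aliquots before discarding them. She can assay the saved medium for IL-8 or CCL20 induction and confirm that the same stock raises phospho-MLC in a monolayer. She should then divide background-subtracted epidermal intensity in treated cultures by that in tissue controls, and inspect border continuity layer by layer.

Her spare sections may also show disrupted E-cadherin and more nuclear YAP. Both changes occur in monolayers and tissue alike, so neither would mean that her stain had missed a rise in phosphorylation.

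The reversal is documented mainly by staining in one immortalized line. If stimulation checks out and independent cultures agree, she should report the decrease.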